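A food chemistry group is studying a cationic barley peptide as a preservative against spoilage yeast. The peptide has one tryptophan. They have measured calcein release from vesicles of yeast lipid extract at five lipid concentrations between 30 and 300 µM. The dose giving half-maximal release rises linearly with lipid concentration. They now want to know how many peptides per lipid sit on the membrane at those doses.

Begin with conservation of peptide. If P is total peptide, F is free peptide, L is lipid and x is bound peptide per lipid, then P = F + xL. The mole-fraction partition coefficient is K = xW/F, where W is the water concentration, 55.3 M at 37°C. Eliminating F gives

P = x(L + W/K).

Equi-activity analysis fits this line to doses giving equal leakage. It assumes that equal leakage means equal x and that K is constant, and straightness proves neither. Dye escapes irreversibly after insertion and defect formation, which may explain why the fitted K can exceed a tryptophan-derived value severalfold. The evidence for that gap is narrow, so it cannot serve as a correction factor.

The mass balance needs neither assumption once F is measured. Tryptophan emission is the sum of free and bound contributions, and the free contribution scales with F. Provided binding shifts the emission, the two can be separated.

1. Prepare dye-free samples covering the peptide and lipid concentrations of the leakage incubations before any dilution, with the same buffer, temperature and timing.
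2. Record full spectra with stirring and 280 nm excitation, remembering that equilibration can take an hour. Subtract vesicle blanks.
3. Fit peptide in buffer, at known concentration C, with a log-normal band of amplitude A₀, usually near 355 nm.
4. Fit each sample with two log-normal bands. Keep the free band's position and width fixed while fitting its amplitude A and all three bound-band parameters.
5. Proportionality gives F = CA/A₀, so x = (P − F)/L and K = xW/F.

Confirm that the bound band is blue-shifted, near 330–335 nm if buried, that x lies between zero and P/L, and that dynamic light scattering shows no aggregation. Finally, interpolate x at each half-release dose from neighboring samples, because K can rise and fall with either concentration.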